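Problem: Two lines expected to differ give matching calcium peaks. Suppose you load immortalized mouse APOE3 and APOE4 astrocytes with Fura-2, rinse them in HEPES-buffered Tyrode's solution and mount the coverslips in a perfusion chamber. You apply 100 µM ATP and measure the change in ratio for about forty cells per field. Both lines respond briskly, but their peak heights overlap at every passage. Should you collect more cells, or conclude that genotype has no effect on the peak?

Repeat the comparison with 10% fetal bovine serum (FBS) in every solution the cells meet after loading. Serum lipoproteins hold APOE3 peaks down, leaving APOE4 peaks about 2.5 times as high. After only 2-5 minutes in a serum-free bath such as Tyrode's, APOE3 cells admit more calcium and release more from the endoplasmic reticulum, and their peaks reach the APOE4 level. APOE4 peaks do not move. Collecting more cells in that bath would only make a false negative more precise.

1. Prepare DMEM with 10% complete FBS. Phenol-red-free medium at pH 7.4 is a conventional choice for imaging. Do not substitute B27 or lipoprotein-deficient serum, because both hide the difference too.
2. Wash off the Fura-2 with this medium. Two or three washes, followed by 20-30 minutes in the same medium for de-esterification, is a common routine.
3. Fill the chamber and reservoirs with it, and flush any Tyrode's out of the tubing before mounting a coverslip.
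4. Dilute the ATP to 100 µM in the same medium, so that stimulation does not wash the serum away.
5. Record a baseline, apply ATP and subtract each cell's resting ratio from its peak ratio.
6. As a separate withdrawal condition, move sister coverslips of both lines into Tyrode's, or medium with lipoprotein-deficient serum, for 2-5 minutes before recording. Expect the APOE3 peaks to climb.
7. Return some withdrawn coverslips to complete serum for five minutes before stimulating them. This brings APOE3 peaks down again and serves as the reversal control.

Your existing traces are still useful for resting calcium and response duration, since the lower resting level and longer responses of APOE4 cells show in either bath. Label the old peak measurements as serum-free, and answer the genotype question from the new recordings in FBS.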